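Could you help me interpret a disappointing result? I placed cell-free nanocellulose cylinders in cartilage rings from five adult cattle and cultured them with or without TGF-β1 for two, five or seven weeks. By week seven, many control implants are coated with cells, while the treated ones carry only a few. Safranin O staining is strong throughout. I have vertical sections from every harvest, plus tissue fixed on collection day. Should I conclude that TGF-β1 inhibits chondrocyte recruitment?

Grade erosion of the articular surface in every section where you count implant cells. Cultured cartilage sheds its surface and apparently releases chondrocytes, so your controls may be winning because they are deteriorating. Strong Safranin O staining does not exclude this.

Work blind, using the collection-day tissue to identify preparation damage. Score the whole surface as 0 for smooth, 1 for loss of the thin lamina splendens, 2 for moderate superficial erosion, or 3 for complete surface loss. Record outgrowth on the cartilage, and count implant surface and interior cells separately.

Reduce each explant to one value per measure, and plot erosion and colonization by treatment and week. Report the unadjusted comparison alongside one at similar grades and times, treating the latter as an unvalidated check. If grades barely overlap, you cannot distinguish attraction from release.

Fewer cells beside smoother cartilage suggests protection and leaves attraction possible. More cells with equal or less erosion better supports recruitment, although proliferation could contribute.

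This association is inconsistent across laboratories, so test whether it holds in your five animals.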